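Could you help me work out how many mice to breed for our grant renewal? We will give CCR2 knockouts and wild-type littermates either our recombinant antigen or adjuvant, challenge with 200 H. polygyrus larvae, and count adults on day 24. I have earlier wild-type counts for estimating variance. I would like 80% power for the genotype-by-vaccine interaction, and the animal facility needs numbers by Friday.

Power the study on vaccinated knockouts versus vaccinated wild types, using the smallest burden difference that matters, and keep wild-type adjuvant controls to validate the challenge. Vaccinated knockouts can survive and clear infection, but unvaccinated ones can die with intestinal haemorrhage at days 7–9, leaving your interaction untestable however many you breed.

Mortality estimates are weak, so budget for a small pilot, monitored closely through days 6–10 under humane endpoints. Allow for matched day 5–6 cohorts to measure establishment if deaths occur. Commit to reporting survival alongside the counts.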